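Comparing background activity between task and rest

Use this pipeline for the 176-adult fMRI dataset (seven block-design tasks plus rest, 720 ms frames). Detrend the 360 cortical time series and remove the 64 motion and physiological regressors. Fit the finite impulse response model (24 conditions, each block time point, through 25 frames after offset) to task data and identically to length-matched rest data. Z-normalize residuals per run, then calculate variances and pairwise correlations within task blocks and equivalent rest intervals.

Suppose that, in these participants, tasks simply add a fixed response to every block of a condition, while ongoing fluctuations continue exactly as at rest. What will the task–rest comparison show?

The first thing to weigh is how much ongoing activity such a flexible model removes. Fitting each block time point effectively subtracts the average across repeats, including whatever spontaneous activity survives that averaging. Roughly, that costs half the ongoing variance with two blocks per condition and a quarter with four. The loss is large, but you fit the same design to equally long rest data. Under your assumption both have the same fluctuation statistics, so both lose the same amount. Normalizing the residuals per run and selecting equivalent intervals preserves that symmetry.

The added response could also outlast the model. However, 25 frames gives 18 seconds after offset, which covers the haemodynamic fall and much of the undershoot. A remaining tail of a tenth of the response amplitude would carry only about a hundredth of its peak power, too little to matter.

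The one asymmetry comes from removing nuisance signals first. With 64 regressors in runs of a few hundred frames, some task response gets fitted by chance, leaving a nuisance-shaped trace that doesn't repeat across blocks. Roughly a tenth to a fifth of the evoked variance could survive this way. For a region whose evoked variance is a tenth of its ongoing variance, that adds only a few percent, and normalization largely cancels the variance change. Strongly coactivated pairs could gain noticeable correlation, but I'd expect the cortical average to move by only about 0.01 or less. Fitting nuisance and task regressors together removes this leak.

I'd therefore expect essentially matching variances and correlations in task and rest, with no widespread task-related reduction. Variances should be near one, or somewhat below it within blocks, in both. Use the joint fit, particularly if you will interpret individual connections, since the expected difference is then zero for any response the model spans. A substantial drop during real tasks would be evidence against your purely additive account.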